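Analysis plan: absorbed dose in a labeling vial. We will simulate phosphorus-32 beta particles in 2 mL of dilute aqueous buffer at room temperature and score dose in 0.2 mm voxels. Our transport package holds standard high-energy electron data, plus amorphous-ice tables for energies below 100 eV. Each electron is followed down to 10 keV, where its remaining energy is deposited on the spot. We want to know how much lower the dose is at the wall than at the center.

We first considered whether the ice tables need replacing. They cause trouble when electrons are followed to thermalization in liquid water and the answer depends on nanometer displacements. Ice elastic values then turn electrons too slowly and inflate distances, particularly below 20 eV, which calls for liquid-derived mean free paths with matching angular distributions. Findings on that effect vary between groups, so such work needs its own photoinjection and radiolysis checks.

Our tracks end at 10 keV, so the ice tables are never consulted. The residual range at that energy is a few micrometers, far smaller than a voxel. We will therefore use the package as supplied.

1. We will place decays uniformly in the buffer and sample the full beta spectrum.
2. We will divide the energy deposited in each voxel by its mass and scale to the expected number of decays.
3. We will confirm that deposited and escaping energy sum to the emitted energy.
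4. We will report the wall-to-center dose ratio, with statistical uncertainty from independent batches.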